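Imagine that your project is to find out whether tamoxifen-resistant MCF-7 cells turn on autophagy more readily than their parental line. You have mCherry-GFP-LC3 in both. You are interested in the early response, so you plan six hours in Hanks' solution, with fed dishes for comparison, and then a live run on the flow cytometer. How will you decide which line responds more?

Most of you would reach for red over green. Green is supposed to report autophagy, and red is supposed to tell you how much reporter the cell makes. But in MCF-7 at six hours, red can fall almost as far as green. Do the arithmetic: if each colour lost a fifth, the ratio would not move at all. Calculating it for every cell won't rescue you, since the common factor still cancels.

And that common loss matters. Both declines depend largely on acidic lysosomes, and not on the proteasome. If the red is disappearing through digestion of the reporter, then you are dividing away part of the very process you came to measure.

Now, different groups get different answers on this, so begin with your own cells. Take parental and resistant lines, feed or starve them for six hours, and run each condition with and without 0.1 micromolar bafilomycin A1. Look at green, look at red, and only then look at the ratio. Does red drop enough to flatten it? Does bafilomycin stop the drop?

Two yeses mean that you score the colours individually, and that is the change that buys you most. Treatments can also alter fluorescence nonspecifically, and a sensible way to allow for that is to put mCherry-GFP without LC3 into both backgrounds and give those cells every treatment in parallel.

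Start with green. Divide the starved mean by the fed mean in the LC3 cells. Do likewise in their partner without LC3. Divide the first number by the second, and take the result away from one. Above zero, signal has been lost, and below zero, extra signal remains. Repeat for red, and then for the other background.

So let the pilot choose. If red is steady in both lines, compare ratios and keep watching the channels. If either line gives you two yeses, compare resistant with parental on green loss and on red loss.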